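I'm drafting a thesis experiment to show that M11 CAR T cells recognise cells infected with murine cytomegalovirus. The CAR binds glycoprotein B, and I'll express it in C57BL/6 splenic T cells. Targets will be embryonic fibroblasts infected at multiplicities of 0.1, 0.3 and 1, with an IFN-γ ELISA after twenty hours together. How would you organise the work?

Organise it around the two things M11 can respond to. Virions also bear glycoprotein B, and in vitro they induce dose-dependent IFN-γ from mouse M11 cells without any fibroblasts. Your titration alone therefore cannot establish recognition, even with clean uninfected controls.

On a plate without targets, give 50,000 T cells per well either medium or purified virions at multiplicities of 0.5–8 for 24 hours. Run M11, irrelevant-CAR and non-transduced cells, with anti-CD3 and anti-CD28 at 1 μg/mL as the positive control. Expect only M11 to answer the virus. Include twenty-hour cell-free supernatants from infected and uninfected fibroblasts to see whether yours release enough, remembering that this can miss virus concentrated near cells.

For recognition, stain infected fibroblasts for surface glycoprotein B and try virus-free targets expressing it. Above all, measure specific lysis of infected cells, for example by six-hour release of virus-encoded luciferase, where a negative would be inconclusive.

Make staining and lysis your recognition figure, and present the ELISA as a response to infected cells, free virus or both.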